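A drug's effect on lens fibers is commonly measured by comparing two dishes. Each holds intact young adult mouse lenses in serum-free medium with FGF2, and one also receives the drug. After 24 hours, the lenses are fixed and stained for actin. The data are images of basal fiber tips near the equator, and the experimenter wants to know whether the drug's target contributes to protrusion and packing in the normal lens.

A quick reading of two similar images would dismiss the target, even if the medium had already shut down its activity. The remedy follows from how the images arise.

1. Let N be protrusion in a fresh lens, C(f) protrusion in controls at FGF2 dose f, and T(f) protrusion with drug. The measured effect is T(f) − C(f), which describes normal tissue only when C(f) ≈ N.
2. FGF suppresses Rac-dependent protrusions, so C falls as f rises. With no FGF2, C exceeds N.
3. Around 1 ng/mL, C approaches N. At 5–25 ng/mL, it falls further and tips bunch together, leaving less for a drug to inhibit. By extrapolation, the 100 ng/mL used to differentiate explants is also unsuitable.
4. Therefore, set f to 1 ng/mL in both dishes.
5. T must also exclude damage, so dose below toxicity. For (S)-nitro-blebbistatin, try 40 µM, as 50 µM already distorts fibers.

These relationships are only qualitatively supported. Verify C ≈ N zone by zone from the fulcrum, and if it fails, select among 0, 0.5, 1 and 5 ng/mL.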